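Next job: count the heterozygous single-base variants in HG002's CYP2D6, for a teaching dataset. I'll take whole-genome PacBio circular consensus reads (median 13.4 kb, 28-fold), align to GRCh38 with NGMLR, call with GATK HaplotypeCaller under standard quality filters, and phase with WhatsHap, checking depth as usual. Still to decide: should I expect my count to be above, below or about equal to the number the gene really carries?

The count would be inflated by false heterozygous calls and reduced by missed alleles, so the question is whether either is likely to be common across a gene only about 4.4 kb long.

The obvious concern is the neighbouring pseudogene CYP2D7, which shares over 90% of its sequence with CYP2D6. Misplaced reads could make differences between the two look like heterozygous variants, while ambiguous reads could be discarded and hide real ones. To matter, this would have to affect several reads at the same sites. That happens readily with short reads, which can fit inside nearly identical stretches. A 13.4 kb consensus read, however, typically spans much or all of the gene plus flanking sequence. Even a few percent divergence supplies a hundred or more distinguishing positions, far exceeding the sequencing errors over the same stretch. Misplacement should be rare. An extra or hybrid gene copy could defeat this argument, but nothing given suggests one, and it would usually disturb depth, allele balance or the resolution into two haplotypes.

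The other concern is loss of true variants through sampling or filtering. At 28-fold coverage, each allele receives about 14 reads, so seeing too few to call it is unlikely. Residual consensus errors are mainly small insertions and deletions in homopolymers, which trouble HaplotypeCaller's indel calls much more than its single-base calls. An occasional site beside a homopolymer or indel could be lost, but that would barely move the total. WhatsHap then assigns alleles to haplotypes without ordinarily changing the genotypes.

The count should be about equal to the true number, probably exact or within one or two sites. It should include all passing heterozygous single-base calls within stated CYP2D6 coordinates, whether phased or not.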